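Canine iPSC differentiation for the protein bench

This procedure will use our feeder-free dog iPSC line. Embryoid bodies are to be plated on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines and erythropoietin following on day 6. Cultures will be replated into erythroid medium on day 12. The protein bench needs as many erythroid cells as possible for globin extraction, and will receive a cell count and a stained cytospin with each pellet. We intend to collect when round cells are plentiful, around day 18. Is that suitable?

Yes, day 18 suits this job. Waiting for plentiful round cells causes trouble when the product is the CD34+CD45+ population, which under this protocol appears chiefly on days 6–7 and is undetectable by day 9. Here the product is bulk erythroid material, which is just what accumulates afterwards. Follow the normal schedule.

1. Plate the embryoid bodies on day 0 in BMP4, VEGF and FGF2. This stage prepares the culture to form blood cells. Use the usual line, since lines differ and some make few blood cells.

2. On day 6, change to medium containing 50 ng/mL each of canine SCF, human TPO and human FLT3L, 5 ng/mL each of canine IL-3 and IL-6, and 3 U/mL canine erythropoietin. These factors support blood cell growth, and erythropoietin supports the lineage you want.

3. Keep culturing as the first round cells emerge. Collecting now would sacrifice most of the erythroid yield. Take care at feeds, because floating cells are easily aspirated with the spent medium.

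4. Replate into erythroid medium on day 12. The expected collection date depends on this transfer, so keep it on schedule.

5. Collect the round cells on day 18. Their numbers peak at about this time, and nearly all are erythroid. Continuing to day 24 is appropriate for late erythroblasts, which this request does not require.

6. Count viable cells and prepare the cytospin. The count tells the protein bench how much material it has, and the slide lets you confirm erythroid morphology. Expect nucleated cells, as few enucleate even with longer culture.

7. Wash and pellet the remainder to remove medium proteins before extraction. Label the tube with the line, culture day and cell number so that batches can be compared, and deliver the day 18 pellet as planned.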